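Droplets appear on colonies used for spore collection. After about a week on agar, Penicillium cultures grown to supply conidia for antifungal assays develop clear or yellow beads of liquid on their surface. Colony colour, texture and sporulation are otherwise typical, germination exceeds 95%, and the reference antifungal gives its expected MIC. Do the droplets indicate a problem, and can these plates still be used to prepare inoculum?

No, the droplets do not indicate a problem, and the plates are fine to use. They are exudate, also called guttation droplets, which many Penicillium species produce as colonies mature. Clear and yellow beads are both normal, and their colour is even used in species descriptions. The amount varies with medium, temperature and humidity, so it can differ between batches. Typical colonies, germination above 95% and the expected reference MIC are good evidence that the inoculum is performing properly.

Exudate can contain pigments, proteins and secondary metabolites, so a simple wash is a reasonable way to keep it out of the assay. If your established method omits washing and the controls are in range, there is no need to change it. Otherwise, a usual harvest runs as follows:

1. Use plates of a consistent age, such as seven days, and open them in a biological safety cabinet. Large droplets can be drawn off with a pipette if convenient.
2. Add about 5 ml of sterile water or saline containing 0.05 to 0.1% Tween 20, and rub the surface gently with a swab or spreader to release the conidia.
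3. Filter through sterile Miracloth or a 40 µm strainer to remove mycelium, then vortex to break up chains.
4. Centrifuge at about 3,000 g for five to ten minutes and resuspend in fresh liquid, repeating once if it is still yellow. Pipette off the supernatant, because the pellet can be loose.
5. Count in a haemocytometer after washing, since some spores are lost, and dilute to the density your assay specifies. Use the suspension the same day where possible.

When comparing assays over time, keeping the medium, culture age and final spore density constant matters much more than the amount of exudate. A brief note of the droplets in the culture record is enough, and will reassure the next person who sees them.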